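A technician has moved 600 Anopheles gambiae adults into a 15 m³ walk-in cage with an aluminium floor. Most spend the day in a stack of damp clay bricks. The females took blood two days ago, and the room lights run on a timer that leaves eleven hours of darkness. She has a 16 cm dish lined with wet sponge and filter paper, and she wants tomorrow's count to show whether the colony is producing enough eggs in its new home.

**1. What matters most tonight?**

She should aim a dim lamp at the dish and keep it on through all the dark hours. The dish goes beside the bricks before dusk. She should choose a cool lamp, use the faintest setting that visibly picks out the paper, and limit spill onto the aluminium. The room lights keep their normal cycle, so the lamp needs a socket that the timer does not control.

**2. These mosquitoes lay at night, so why not leave them in darkness?**

In a large unlit cage with a shiny floor, they often lay on the metal. It probably resembles water while the dish is hard to locate, although that explanation is untested. A sparse paper could make her blame feeding or mating when the females had laid plenty.

**3. How can she tell whether her count is trustworthy?**

The advice rests on experience in one facility, so she should check it. She can clean and mark floor patches beforehand, count their eggs in the morning, and scale up to the whole floor. Dish eggs divided by the sum of dish and floor eggs gives the share she collected.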